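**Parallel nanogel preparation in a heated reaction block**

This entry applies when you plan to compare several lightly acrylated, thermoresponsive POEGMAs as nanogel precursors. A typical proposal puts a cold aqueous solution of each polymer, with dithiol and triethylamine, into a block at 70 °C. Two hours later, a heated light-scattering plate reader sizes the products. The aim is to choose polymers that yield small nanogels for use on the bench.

1. Make each premix in tetrahydrofuran (THF). With the oligo(lactic acid)-bearing POEGMA that clouds near 38 °C, an aqueous premix yields particles that dissolve when cooled, whereas dripping from THF yields lasting ones. Other compositions may differ, so this is their starting procedure.
2. For each vial, dissolve 0.5 mg of polymer, 97 µL of 2,2′-(ethylenedioxy)diethanethiol stock (0.97 g/L in THF) and catalytic triethylamine in 1 mL of THF. Prepare a partner lacking dithiol to reveal persistence from other causes.
3. Preheat 3 mL of pure water per vial to 70 °C. Salt would enlarge the particles.
4. Drip in each premix under vigorous stirring. Keep the vials vented in a hood, because THF boils below the block temperature.
5. Heat for two hours, letting the solvent leave during the first.
6. Read size and intensity hot, at 25 °C and reheated, because hot readings also pass temporary aggregates. Shortlist polymers whose particles swell reversibly and whose partner samples dissolve.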